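Anyone transfecting cells would naturally assume that premixed plasmids act together, so that one fluorescent marker vouches for all. With three or more, however, many marked cells fail to express the full set, for unknown reasons. The general error is to assign cells a status by assuming complete delivery, without checking each one.

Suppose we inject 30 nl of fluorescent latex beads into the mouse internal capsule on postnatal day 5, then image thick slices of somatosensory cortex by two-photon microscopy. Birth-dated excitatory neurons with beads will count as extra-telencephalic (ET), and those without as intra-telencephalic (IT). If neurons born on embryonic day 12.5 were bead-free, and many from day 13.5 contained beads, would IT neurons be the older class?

The cases share a logic, though not a mechanism.

| Part | Transfection | Tracing |
|---|---|---|
| Assumption | Marked cells express everything | Every ET neuron takes up beads |
| Escapers | Partly expressing cells | Bead-free ET neurons |
| Inflated group | Complete expressers | IT neurons |

The conclusion would not follow. Small subcortical tracer injections mainly label day 13.5 neurons and miss the day 12.5 cohort, which lacks callosal labeling too. Beads probably share this gap, so scoring by exclusion could reverse the birth order.

As with plasmids, each assignment needs its own signal, but this one is available only for a limited time. Immature IT neurons extend callosal axons that many later lose. Saturate the corpus callosum on postnatal day 5 with 0.5% fluorescent cholera toxin B, about 460 nl at each of two sites, opposite the bead injection. On day 10, examine the bead-injected hemisphere, where double labeling should be almost absent. Count callosally traced neurons as IT, and report those with neither label separately.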